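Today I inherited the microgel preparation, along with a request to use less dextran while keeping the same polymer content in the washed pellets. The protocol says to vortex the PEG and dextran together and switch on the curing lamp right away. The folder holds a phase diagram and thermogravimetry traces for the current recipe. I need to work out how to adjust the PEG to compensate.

My first instinct is to preserve the PEG-rich endpoint by sliding along the tie-line toward less dextran and more PEG. But that assumes equilibrated droplets. Ours are cured just after vortexing, when the phases are apparently still partly intermixed, and pellet content should climb about linearly with the PEG in the whole tube. My compensation would make the pellets denser.

So I will hold overall PEG fixed and lower only dextran, stopping while the mixture is still comfortably biphasic and dominated by the dextran-rich phase. The rule has only modest support, at roughly 2.2–5.3% PEG and 22–39% dextran, so I will make both recipes side by side.

Both must reach the lamp equally quickly, since a tube left for over half an hour could give a markedly richer pellet. I will standardize washing, swelling and packing, then compare the 350–425 °C mass loss per wet mass. Should the values follow the endpoints, I will suspect that we are closer to equilibrium and recalibrate.

Cutting dextran also lowers the dextran-rich to PEG-rich volume ratio, which may stiffen the particles. I will check annealed scaffolds by rheology.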